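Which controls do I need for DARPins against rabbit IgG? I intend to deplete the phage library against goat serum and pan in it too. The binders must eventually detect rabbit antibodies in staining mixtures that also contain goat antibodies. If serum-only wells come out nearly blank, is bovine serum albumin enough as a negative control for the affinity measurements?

No, add purified, native goat IgG, your target's relative in that serum. Depletion is only partial, and neither albumin nor blank wells establishes selectivity. Lysozyme binders on an oligomer-prone scaffold can survive depletion and panning in milk, yet bind its α-lactalbumin, when immobilised and calcium-depleted, about as tightly as lysozyme. That makes cross-reaction a risk worth checking for DARPins. Measure every lead against rabbit IgG, goat IgG and albumin together, and see whether soluble goat IgG competes on rabbit IgG wells blocked without serum. Keep only clones that discriminate well enough for your staining mixtures.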